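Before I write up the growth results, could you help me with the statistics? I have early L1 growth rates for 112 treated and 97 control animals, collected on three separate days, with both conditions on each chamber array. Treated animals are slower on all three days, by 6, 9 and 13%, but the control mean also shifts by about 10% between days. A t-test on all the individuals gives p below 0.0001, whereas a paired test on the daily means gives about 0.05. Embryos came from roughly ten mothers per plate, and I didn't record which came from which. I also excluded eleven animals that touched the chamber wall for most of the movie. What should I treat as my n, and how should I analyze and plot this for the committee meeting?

Your n is three independent experiments, with 112 and 97 animals measured within them. Animals from one plate share mothers and conditions, so the pooled t-test overstates your certainty. The missing maternal identities don't matter much, because treatment was presumably applied per plate.

I'd log-transform the growth rates, average by condition within each day, and run a paired t-test, which removes the shifting baseline. From your rounded numbers, treated animals are about 9% slower, with a 95% confidence interval of roughly 1 to 18% and p near 0.05. Lead with that estimate and the consistent direction. A mixed model with day and day-by-treatment random effects is an alternative, but adds little with three days.

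Make a SuperPlot, showing individuals as faint points coloured by day, with large symbols for daily means and lines joining each day's pair. A second panel can show the three percentage differences and their confidence interval.

Excluding the wall-touching animals is reasonable if they couldn't be measured reliably. Report the rule and the number per condition, and, if they have usable values, check that including them doesn't change the conclusion.

This is fine to present to your committee. For publication, I'd add two or three days, fixing that number beforehand, since more days will help far more than more worms per day.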